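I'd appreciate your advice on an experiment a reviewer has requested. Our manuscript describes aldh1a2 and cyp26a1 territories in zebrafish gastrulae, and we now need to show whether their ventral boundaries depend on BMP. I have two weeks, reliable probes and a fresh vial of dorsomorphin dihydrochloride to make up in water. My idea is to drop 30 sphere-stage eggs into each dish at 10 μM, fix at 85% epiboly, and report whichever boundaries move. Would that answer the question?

You could end up telling the reviewer that a boundary ignores BMP when the embryos were merely undertreated. Eggs dropped directly into the dish still have chorions, and much weaker dorsalization has been reported for that situation with your salt, concentration and stage.

Build the schedule around removing them first. Prepare thin 1% agarose dishes in advance. About an hour before sphere, treat the whole clutch with 0.5 mg/mL pronase, just until chorions begin to buckle. After three E3 washes, transfer undamaged embryos under liquid with a wide, flame-smoothed glass pipette. Start drug or water at sphere, protect from light at 28°C, and fix as planned.

Look for the strong aldh1a2 territory to widen towards the ventral midline and for cyp26a1 to disappear ventrally. Some ventral fates will remain, because the phenotype is moderate.

State in your methods that dechorionation preceded treatment. Its benefit has only informal support from one laboratory, so if eggs are plentiful, run intact siblings with and without inhibitor alongside to see the difference for yourself.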